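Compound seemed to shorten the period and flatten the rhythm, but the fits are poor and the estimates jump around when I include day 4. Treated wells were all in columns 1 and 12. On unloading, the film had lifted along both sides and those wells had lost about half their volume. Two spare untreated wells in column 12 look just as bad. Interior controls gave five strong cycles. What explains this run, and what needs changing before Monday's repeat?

Evaporation is almost certainly the explanation. Losing half the volume roughly doubles the concentration of salts and everything else, and the untreated wells in column 12 show that this alone wrecked the rhythm. Progressive drying also explains why day 4 destabilizes the fits. Since every treated well was on an edge, the run can't tell you what the compound does, even with day 4 removed.

Fix the seal first. Dry the rim, use fresh optical film suited to 37 °C, and press it down with a roller, especially around the perimeter. Check that nothing catches it during loading. If you can, run a sealed plate of medium in the reader over the weekend, weighing it before and after and inspecting the edges. If the film lifts or more than a few percent of the liquid goes, switch to a stronger adhesive film or a compatible heat seal.

On Monday, fill the outer wells with 200 µL of PBS and use only the inner 60. Randomize compound and matched vehicle across these, with at least six wells per group and about 200 µL each. Keep the cells, synchronization and intended dose the same, since the interior controls worked well.

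Look at the seal after the first day, and check volumes at unloading before fitting anything, excluding visibly depleted wells regardless of treatment.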